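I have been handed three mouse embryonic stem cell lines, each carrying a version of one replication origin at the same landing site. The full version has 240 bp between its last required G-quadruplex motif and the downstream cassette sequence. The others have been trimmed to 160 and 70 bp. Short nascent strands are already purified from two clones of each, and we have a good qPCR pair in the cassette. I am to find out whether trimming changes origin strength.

That pair would sit 170 bp nearer the motif in the shortest version. Although the strands are around a kilobase long, their abundance forms a peak, and such a move can roughly double the signal without any gain in firing. I need equal distances, even if that takes three pairs.

I will count from the 3′ end of the last required G4, downstream along the G-rich strand, and put each amplicon midpoint at 330 bp, within about 20 bp. Subtracting each spacer length gives positions 90, 170 and 260 bp into the cassette. Each pair must be insert-specific and calibrated on genomic DNA from its line. I will normalise to a strong endogenous origin in the same preparation, allow for copy number, and measure background about 5 kb away.

The size of this effect rests on little evidence, and none of that is from my lines, so I will run all pairs on all clones and plot enrichment against distance. Overlapping curves would suggest equal strength. If a curve shifts or broadens, I cannot rank it from one amplicon.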